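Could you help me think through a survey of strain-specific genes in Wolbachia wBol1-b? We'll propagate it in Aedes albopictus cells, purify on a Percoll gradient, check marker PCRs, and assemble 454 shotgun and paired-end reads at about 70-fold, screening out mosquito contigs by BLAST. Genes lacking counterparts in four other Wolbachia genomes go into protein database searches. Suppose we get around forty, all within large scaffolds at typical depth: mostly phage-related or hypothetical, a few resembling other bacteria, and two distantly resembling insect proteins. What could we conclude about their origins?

The two insect-like genes stand out, because material grown in mosquito cells could carry host DNA into the assembly. Their depth and sequence argue strongly against that here. Seventy-fold coverage of Wolbachia is roughly 100 Mb of sequence, so even substantial carryover from a mosquito genome of a gigabase or more would cover ordinary host genes far less than once. A host repeat would have to match the bacterial depth by chance and also be joined into a large scaffold, and contaminating DNA should resemble Aedes closely, whereas your matches are distant. I would accept both as Wolbachia genes.

You could conclude that the strain-specific set probably has mixed origins. The phage-related genes point to prophage WO as a major source of turnover. Those resembling other bacteria are candidates for horizontal acquisition, perhaps from symbionts sharing a host. The hypothetical genes remain of unknown origin, although a position within a prophage would suggest how they arrived. Absence from four genomes can also reflect loss or rapid divergence in those strains.

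The insect-like pair are good candidates for old transfers between eukaryotes and Wolbachia, but similarity alone does not give the direction. Build trees with broadly sampled bacterial and eukaryotic homologues. A Wolbachia sequence nested within a diverse eukaryotic family would support acquisition by the bacterium, while a few insect sequences nested among bacterial ones would support the reverse.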